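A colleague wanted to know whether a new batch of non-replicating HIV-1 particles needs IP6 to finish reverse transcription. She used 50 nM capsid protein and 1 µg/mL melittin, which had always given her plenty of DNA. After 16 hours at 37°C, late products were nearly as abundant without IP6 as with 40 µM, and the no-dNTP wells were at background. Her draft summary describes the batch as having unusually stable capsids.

That summary could credit the capsids with stability supplied by the envelope. It can take less melittin to admit nucleotides than to make a core need added IP6. Below about 2.5 µg/mL at this input, late DNA can persist unsupplemented, possibly because the membrane is only partly stripped. Her clean no-dNTP wells exclude plasmid carryover but leave this explanation open.

She should keep the input and buffer fixed and repeat the paired reactions at 1, 2.5, 5, 10 and 20 µg/mL melittin, including controls without melittin or dNTPs. After measuring early and late DNA, she should divide late copies with IP6 by those without it at each dose. A denominator at background makes the ratio a lower bound. The right dose lies on the ratio's high plateau and preserves a strong supplemented yield, with 10 µg/mL a reasonable first candidate.

If only the unsupplemented signal falls as melittin rises, her original treatment was probably too gentle. The threshold rests on limited evidence and may move with melittin lot or contaminating lipid.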